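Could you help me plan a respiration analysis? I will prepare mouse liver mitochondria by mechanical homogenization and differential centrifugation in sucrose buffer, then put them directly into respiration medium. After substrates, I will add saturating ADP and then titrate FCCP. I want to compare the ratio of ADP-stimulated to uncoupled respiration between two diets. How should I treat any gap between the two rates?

Take the ADP plateau (P) and the highest rate in the FCCP titration (E), and calculate P/E for each mouse.

A gap needs a detergent check when fresh human PBMCs are permeabilized with digitonin, because too little leaves P below E and too much reverses the order. In that setting, you would compare doses in complete runs. Your mitochondria are released mechanically and never meet digitonin, so that error cannot arise.

Keep your normal checks of membrane integrity and uncoupler overshoot, report the gap as measured, and compare the ratios between diets.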